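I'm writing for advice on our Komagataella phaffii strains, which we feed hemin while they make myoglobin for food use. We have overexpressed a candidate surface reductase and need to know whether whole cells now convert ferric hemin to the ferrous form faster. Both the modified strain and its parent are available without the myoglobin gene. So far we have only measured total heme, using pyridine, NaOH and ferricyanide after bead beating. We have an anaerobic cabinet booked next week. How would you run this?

The biggest change is how you treat the pellet. Your existing workflow opens cells, whereas this question calls for rinsing heme off their surfaces. Dropping the beads is not enough, because the 40% pyridine commonly used for total heme itself sends the ferrous signal upward when cells are present. Membrane damage is the suspected reason. If overexpression makes your strain leakier, it could look like a better reducer.

Spend the first day extracting both strains with 10%, 20% and 40% pyridine. Expect the lower two to be reasonably stable even in NaOH, but that guidance has a narrow basis. Adopt the weakest that reads steadily and recovers enough heme, judged after dithionite. Assuming that is 10%, proceed as follows.

1. Make fresh, deoxygenated solutions and work in the cabinet. Omit ferricyanide, since it oxidizes your product.
2. For each time point, give 5–10 OD600 units of washed cells 5 µM hemin in 500 µL PBS. Cover several hours, including zero.
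3. Pellet the cells and draw off the buffer.
4. **Resuspend in 600 µL of 10% pyridine in 0.2 M NaOH, allow 1–2 minutes, and spin straight away at maximum speed.**
5. Transfer 500 µL to a clean tube, avoiding the pellet. Now add 125 µL PBS and 375 µL of 40% pyridine in 0.2 M NaOH, for a final 20%.
6. Stopper 900 µL in a cuvette before it leaves the cabinet. Record 500–600 nm four times within 15 minutes.
7. Introduce 10 µL of 0.5 M dithionite in 0.5 M NaOH and record the fully reduced spectrum.
8. Correct for blank and baseline, then express the earlier A557 as a percentage of the dithionite value.

Compare the strains by their slopes over incubation time, because an endpoint includes whatever appeared reduced at the start. Include hemin without cells, which should give no ferrous peak, and check that activity is proportional to cell number. Suspect leakage if successive scans rise and air if they fall. Remember that steady scans can still hide very fast reduction during the rinse, and that this assay says nothing about intracellular heme.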